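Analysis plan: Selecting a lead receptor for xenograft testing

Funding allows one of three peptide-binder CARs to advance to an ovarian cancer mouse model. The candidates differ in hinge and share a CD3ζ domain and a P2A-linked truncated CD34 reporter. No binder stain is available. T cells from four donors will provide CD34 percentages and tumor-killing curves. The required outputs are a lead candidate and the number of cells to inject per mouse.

Eligibility for ranking will depend on demonstrated CAR protein. A candidate can be strongly CD34-positive yet nearly devoid of receptor, so reporter-based ranking could eliminate the best hinge. Since such failures are too poorly characterized to predict, every final vector will be checked.

Around day five, we will measure CD34 and lyse approximately five million washed cells per culture, including each donor's untransduced control. Equal protein will undergo reducing electrophoresis and blotting for cytoplasmic CD3ζ, with GAPDH detected independently. From unsaturated bands, we will calculate:

Expression index = CAR signal ÷ GAPDH signal ÷ CD34-positive fraction.

Indices will be compared within donors. They are approximate, lack a validated cutoff and do not measure surface receptor.

Candidates with comparable expression will be diluted to a common CD34 percentage and ranked by killing. Substantial differences will be reported as confounding. A faint or missing CAR band despite clear endogenous CD3ζ will pause selection for plasmid sequencing and reporter-free testing. If the candidate recovers, all three will be compared in one verified format.

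Injection numbers will be calculated only afterward, and will never be increased to compensate for failed expression.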